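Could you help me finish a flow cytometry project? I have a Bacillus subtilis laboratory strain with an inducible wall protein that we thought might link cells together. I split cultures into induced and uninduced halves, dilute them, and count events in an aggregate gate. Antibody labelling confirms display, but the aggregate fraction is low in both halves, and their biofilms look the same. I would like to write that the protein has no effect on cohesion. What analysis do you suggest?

Hold that sentence until you have examined packed cells. Your cytometer counts clusters that form in suspension and survive dilution and flow. It can miss attachments that need prolonged close contact, and biofilm measurements cannot exclude those either.

First, match your induced and uninduced halves at OD600 0.5. Include a vector-only strain with and without inducer to reveal effects of induction itself.

Next, pellet 5 mL of each in identical tubes, trying 3,200 × g for five minutes. Above all, skip your usual resuspension. Keep the supernatant, roll the intact pellets at 33 rpm, and track OD600 near the liquid surface over two hours. Experience with this assay is narrow, so adjust conditions until uninduced pellets erode gradually.

Then resuspend everything and compare total OD. Bacillus can lyse during handling, which could resemble retention in the pellet.

Finally, repeat on at least three days and compare areas under the release curves, preserving the pairing. A smaller area specific to protein induction suggests greater cohesion, without proving direct binding. Report no meaningful effect only if the difference's confidence interval stays within bounds fixed before you start.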